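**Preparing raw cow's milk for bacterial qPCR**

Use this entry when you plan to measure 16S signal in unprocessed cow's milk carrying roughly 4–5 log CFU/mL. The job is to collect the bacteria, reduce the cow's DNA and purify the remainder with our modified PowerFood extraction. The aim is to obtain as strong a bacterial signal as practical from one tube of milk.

1. **Before any spin, mix 3.0 mL of 0.5 M EDTA (pH 8.0) and 2.0 mL TE into 45 mL milk.** EDTA binds calcium, dispersing casein. Spinning first and briefly treating the pellet uses a tenth of the EDTA but delays Ct by nearly two cycles.
2. Collect the cells (13,000 × g, 20 minutes, 4 °C), remove the fat and resuspend in about 1 mL supernatant.
3. Concentrate them (16,000 × g, 1 minute), retaining 100 µL.
4. To release host DNA, incubate with 880 µL quarter-strength Ringer's and 20 µL of 20 mg/mL proteinase K (55 °C, 350 rpm, 30 minutes).
5. Spin (5,000 × g, 5 minutes) and discard the supernatant to remove that DNA.
6. To digest the remainder, resuspend in 80 µL water, 10 µL 10X DNase buffer with MgCl2 and 10 µL of 1 U/µL DNase I (37 °C, 350 rpm, 20 minutes). Inactivate at 85 °C for 10 minutes.
7. Open the bacteria with lysozyme, mutanolysin and proteinase K, then bead-beat and finish the extraction.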